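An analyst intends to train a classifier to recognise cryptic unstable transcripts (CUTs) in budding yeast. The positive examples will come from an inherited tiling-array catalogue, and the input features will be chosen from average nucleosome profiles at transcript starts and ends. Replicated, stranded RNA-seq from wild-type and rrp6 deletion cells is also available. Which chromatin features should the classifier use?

Question 1. Why is the full catalogue's average a poor guide to features?

An average hides which entries contribute its shape. In the S288c array catalogue, the mild 3′ dip comes chiefly from the fifth or so that mutant RNA-seq does not recover. As a group they have comparable wild-type expression but barely accumulate without Rrp6. Many are likely mislabelled.

Question 2. How should the analyst sort the entries?

Normalise coverage for depth, average replicates, and take (mutant + 1)/(wild type + 1) per nucleotide. Segment it with a hidden Markov model targeting at least roughly twofold elevation. Remove structural RNAs and genotype artefacts, merge nearby calls, and drop short or faint ones. Confirm entries with a same-strand overlap of at least 25% of either length. Plot confirmed and unconfirmed entries separately across 500 bp at each end.

Question 3. What belongs in the model?

Freshly called S288c CUTs retain 5′ depletion and lack a distinct 3′ dip. The analyst should train on confirmed entries, keep features visible in that group, and set aside any concentrated among the unconfirmed.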